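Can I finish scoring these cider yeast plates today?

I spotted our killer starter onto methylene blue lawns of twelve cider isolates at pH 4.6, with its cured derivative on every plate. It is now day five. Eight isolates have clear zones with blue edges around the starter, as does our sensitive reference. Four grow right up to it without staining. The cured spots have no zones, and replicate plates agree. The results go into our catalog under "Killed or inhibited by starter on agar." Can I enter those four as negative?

Yes, you can score them today. Plates like these mislead when the question is whether a yeast responds to a toxin in any way. A lawn can survive unstained and later develop a raised white halo of elongated cells, so that broader question needs longer incubation and microscopy against a cured control. Your catalog column asks only about killing or inhibition, which is what staining and clearing measure. A nonlethal change in shape would not alter any entry.

Go ahead with conventional scoring.

1. Check the sensitive reference. Its clear zone and blue edge show that the starter was active under your conditions.
2. Check the cured spots. Their lack of zones supports attributing the inhibition to the killer trait, since a colony competing for nutrients did not produce it.
3. Make sure each lawn grew evenly away from the spots. Repeat any that are too sparse to show a zone.
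4. Record clearing as growth inhibition. If you want a width, measure from the edge of the spot to the start of lawn growth, the same way on every plate.
5. Record blue staining of the surrounding lawn as evidence of death, using distant lawn as the background.
6. Enter the eight isolates with zones as positive, and the other four as "no killing or inhibition detected."
7. Note the starter, medium, pH, temperature and reading day, because killer activity depends on the conditions. Add "morphology not assessed" to the method note so that the scope of the entry is plain.

Your controls worked and your replicates agree, so you have what this column requires. Photograph the plates for your records and dispose of them as you normally would.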